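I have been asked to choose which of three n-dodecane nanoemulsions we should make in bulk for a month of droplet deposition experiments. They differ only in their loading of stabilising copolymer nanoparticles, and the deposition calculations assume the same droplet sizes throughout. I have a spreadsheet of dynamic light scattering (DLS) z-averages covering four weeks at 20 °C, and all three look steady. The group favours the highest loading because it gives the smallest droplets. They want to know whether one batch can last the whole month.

Using one batch requires the whole size distribution to hold still, and this spreadsheet cannot tell me that. Dodecane is slightly soluble in water, so it moves from small droplets to large ones by Ostwald ripening. The z-average can stay nearly flat while the distribution widens or splits in two. I should also expect the favourite to coarsen fastest, since higher loadings give smaller droplets and more free particles.

Today I can retrieve the first and last DLS polydispersities. A clear rise would indicate broadening. If only z-averages were saved, I will say that the extent of coarsening is undetermined.

For the decision itself I need analytical centrifugation, which separates droplets by size before detecting them.

1. I will remake all three in replicate and measure them fresh and weekly, starting with 1% v/v droplets, 2 mm cells and speeds stepped from 500 to 4000 rpm.

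2. I will convert creaming velocities v to diameters with d = √[18ηv/(Δρa)], where η is the aqueous viscosity, Δρ the density difference and a the centrifugal acceleration. Taking 0.75 g/cm³ for the droplets neglects their denser shells, but will do for relative changes.

3. I will overlay the volume-weighted cumulative curves and record the mean, standard deviation and any coarse tail or second population. Width deserves the closest attention because it may move more than the mean. A change counts if it exceeds replicate scatter.

4. I will cross-check against DLS polydispersity and look for large droplets under the microscope. A squalane version aged alongside will test for ripening, since that far less soluble oil should change little.

Then I will recommend whichever formulation changes least. If even that one drifts more than the deposition calculations tolerate, the weekly curves will tell us how often to make a fresh batch.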